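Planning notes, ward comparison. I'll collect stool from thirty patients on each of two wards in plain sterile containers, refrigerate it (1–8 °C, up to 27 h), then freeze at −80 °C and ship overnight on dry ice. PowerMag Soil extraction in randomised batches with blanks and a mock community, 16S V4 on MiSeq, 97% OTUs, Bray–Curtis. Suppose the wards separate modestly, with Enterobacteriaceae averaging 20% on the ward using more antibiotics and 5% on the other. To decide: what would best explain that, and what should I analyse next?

Let's follow an E. coli cell into the container. It meets oxygen, which it can use, and might divide while the stool cools. Once refrigerated, it is near or below its minimum growth temperature. Its anaerobic neighbours may die, but their DNA largely persists for a day, and freezing then holds that census. Could storage still create our gap? Going from 5% to 20% needs nearly fivefold relative growth, over two doublings, preferentially on one ward. That is implausible in 27 hours at 1–8 °C.

Back in the patient, our cell had days at body temperature. If antibiotics spared it while removing anaerobes, it gained nutrients and respiratory substrates and faced fewer inhibitory fatty acids. Its share could also rise simply because its neighbours disappeared.

So we most likely have a real difference, best explained by antibiotic disruption of colonisation resistance, although case mix and transmission within a ward could contribute. Next we should plot individual abundances to see whether a few dominated patients drive the mean. We can then model Enterobacteriaceae and Bray–Curtis distances against each patient's antibiotic class, duration and recency, adjusting for length of stay and illness severity, and see whether the ward effect shrinks. Total and Enterobacteriaceae qPCR would distinguish expansion from anaerobe loss.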